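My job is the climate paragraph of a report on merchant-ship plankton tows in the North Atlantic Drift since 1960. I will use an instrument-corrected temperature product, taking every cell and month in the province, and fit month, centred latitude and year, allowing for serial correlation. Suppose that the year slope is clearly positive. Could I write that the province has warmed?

The switch from buckets to engine intakes would trouble many readers, but the product's corrections address it.

A long trend attached to a ship survey does resemble a known trap. If observations gradually favour different places, the contrast between those places enters the trend. Temperatures picked out at recorder locations in the Drift fall while the province warms, even with latitude and month in the model, probably because the routes migrate.

For that to affect me, the tows would have to decide which temperatures enter my fit. They don't. I take the entire grid, so the same cells contribute in the first year and the last, wherever the recorders went. My paragraph also makes no claim about the water the plankton came from.

I will run the fit as planned. If the slope is clearly positive, I will say that the province has warmed, and give the rate per decade with its interval.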